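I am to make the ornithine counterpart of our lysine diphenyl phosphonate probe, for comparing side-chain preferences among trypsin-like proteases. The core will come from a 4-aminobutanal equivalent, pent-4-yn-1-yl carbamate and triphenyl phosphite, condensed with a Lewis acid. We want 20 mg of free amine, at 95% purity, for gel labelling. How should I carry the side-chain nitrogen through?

This building block has two ends that can react with each other, and whatever keeps them apart must last overnight in acid. If the catalyst wears a mask away, ring closure can consume the material before its intended partners do.

Here the nitrogen can close a five-membered ring onto the aldehyde, so one Boc is unlikely to suffice. Two look safer, but give only about 5–10% with this chain and 5% or less with the lysine chain, possibly because the Lewis acid removes one. I would lose nearly all my aldehyde.

The known answer for lysine is 5-azidopentanal, which condenses in about 60–70% yield even with an alkynyl carbamate. I can't assume that figure for 4-azidobutanal, so I'll pilot it, behind a shield and without distilling, since small azides can explode. Triphenyl phosphite calls for catalytic copper(II) triflate in dichloromethane, for 16 hours at room temperature, with no added reductant. If the isolated yield is useful, I'll release the amine with polymer-supported triphenylphosphine in THF for about 72 hours, with water for hydrolysis, and filter off the resin.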